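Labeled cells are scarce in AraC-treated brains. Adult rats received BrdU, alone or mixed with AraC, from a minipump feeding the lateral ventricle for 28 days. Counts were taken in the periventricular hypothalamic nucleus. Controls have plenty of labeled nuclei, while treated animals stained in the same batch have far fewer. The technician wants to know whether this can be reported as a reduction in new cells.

Scarce labeling can mislead when the counted region lies well to the side of the ventricles, as the medial amygdala does. Qualitative evidence suggests that neither infused drug reaches the progenitors of such regions, so even controls look nearly empty. Those targets call for systemic BrdU and a separate test of AraC's effect.

Here the nucleus lies along the wall of the third ventricle, and the well-labeled controls confirm that the infusion reaches its progenitors. Sharing one pump was appropriate, and the ordinary reading holds: AraC reduced the number of new cells.

Obtain one count per rat from matched sections and average within each group. Report the reduction as 1 − (mean AraC count ÷ mean vehicle count), with a confidence interval based on variation among animals. Losing most of the labeled cells is plausible in adults, and there is no need to repeat the work with injections. If the rats also show a physiological change, bear in mind that neighboring periventricular regions were exposed as well.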